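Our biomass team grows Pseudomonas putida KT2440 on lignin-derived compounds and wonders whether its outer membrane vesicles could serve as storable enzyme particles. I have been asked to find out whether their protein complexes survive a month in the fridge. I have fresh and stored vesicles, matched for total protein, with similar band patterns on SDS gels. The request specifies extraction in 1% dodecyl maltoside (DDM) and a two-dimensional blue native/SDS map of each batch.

Normally I would clarify each extract, add Coomassie and load it, but with vesicles that can spread most proteins into streaks. I might then blame storage for missing complexes, or overlook real damage because both maps are blurred. Excess lipid is the suspected reason. It remains dissolved after extraction, so I can't count on an extra spin or desalting to remove it.

What I need is a detergent wash by ultrafiltration, worked out on the fresh batch. I'll keep everything cold and hold back an unwashed aliquot. To 200 µl of clarified extract I'll add 1.8 ml of native sample buffer with 0.5% DDM. That goes into a 100 kDa regenerated cellulose device, since anything tighter would retain DDM micelles of around 70 kDa. I'll begin at about 3,000 × g, pausing to mix gently, until 200 µl remains. Part of this will go through another cycle with 0.1% DDM.

Recovery may vary, so I must measure protein again. Right before the run I'll add G-250 to roughly a quarter of the detergent level, using 0.5 µl of 5% dye per 20 µl at nominally 0.5% DDM.

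I know of only qualitative support, from one Bacteroidetes species, and lipid removal itself is unverified. Equal loads of my three preparations will show whether it helps here. I'll settle on the minimum washing that gives compact spots in vertical columns. I must also look for small enzymes in the filtrate and for subcomplexes created by washing, which could mimic storage damage.

Should the map stay blurred, I'll fractionate on a glycerol gradient containing detergent and run the enzyme-rich fractions. Whichever preparation I choose, both batches will get identical handling, and I'll compare which subunits stay aligned while treating the native masses as estimates.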